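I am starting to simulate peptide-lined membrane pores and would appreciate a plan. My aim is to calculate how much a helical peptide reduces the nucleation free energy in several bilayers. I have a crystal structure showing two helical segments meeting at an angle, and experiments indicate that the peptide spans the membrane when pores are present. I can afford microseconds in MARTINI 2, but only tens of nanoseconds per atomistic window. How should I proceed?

Your most consequential choice comes before any simulation: declare every residue helical in the coarse-grained topology. Reproducing the crystal's turn removes dihedral restraints and lets peptides slip into the pore as U shapes, which stabilize it less. They may need microseconds to extend, so your atomistic profile could look settled while sitting tens of kJ/mol too high. Retain a hinge only with evidence of sharp bending inside pores. Ordinary bending remains possible after backmapping.

1. Track nucleation with ξ, the smoothed share of slices occupied by water or phosphates in a cylinder crossing the membrane. Use 0.2 nm slices for beads and 0.1 nm for atoms, in numbers that put each flat, peptide-free membrane near 0.2.

2. Let the peptides bind one leaflet. Drive ξ to 0.7 in 50 ns with a 30,000 kJ/mol force constant and stay there for 5 µs. This wait matters most in thick or cholesterol-rich bilayers. Should the defect remain unlined, start again aiming 0.025 higher.

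3. Increase ξ to 1 by about 0.1 at a time, pausing 500 ns at each value.

4. Select windows 0.05 apart up to 0.7 and 0.025 apart above it. Give each 500 ns of equilibration, then backmap.

5. Simulate each atomistically for about 50 ns, using 5,000 kJ/mol in the lower range and 10,000 in the upper. Exclude the initial 10 ns and apply weighted histogram analysis.

6. Prepare three replicas from scratch, plus a bare membrane for reference.

7. Record how many pore peptides are spanning or U-shaped before and after backmapping. Look for stable tilt angles and a profile that flattens as lining begins.

The helical default has only qualitative experimental support, for one peptide and force-field pairing, and experience in other labs is mixed. If your budget permits, test your system with a hinged preparation too and present it separately. Judge the two by their agreement with structural data, since the lower energy need not be correct.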